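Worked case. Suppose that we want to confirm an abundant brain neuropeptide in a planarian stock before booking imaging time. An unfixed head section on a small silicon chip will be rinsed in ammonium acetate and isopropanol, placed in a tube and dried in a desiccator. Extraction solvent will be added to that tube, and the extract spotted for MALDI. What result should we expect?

A frail, wet solid is being dried by evaporation, which can fracture it, probably through capillary forces in its pores. Rinsed planarian sections crack this way under nitrogen or in a desiccator, which is why those meant for imaging, even at 50 μm, go from isopropanol into supercritical CO₂.

Cracks mislead, however, only when position matters or pieces go missing. This section may well crack, but every fragment stays in the tube and contributes to one extract. Expect a peak at the peptide's mass if the stock contains it in the usual abundance. Dry in the desiccator as planned, extract, and spot with matrix.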